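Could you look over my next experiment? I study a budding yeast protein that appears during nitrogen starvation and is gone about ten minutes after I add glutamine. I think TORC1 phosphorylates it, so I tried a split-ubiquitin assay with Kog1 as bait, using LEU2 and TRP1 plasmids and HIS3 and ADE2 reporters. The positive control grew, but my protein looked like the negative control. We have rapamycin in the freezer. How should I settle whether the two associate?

Your plates refeed the cells, so they may be triggering destruction of the prey. Leave the rapamycin in the freezer for now. At 200 ng/mL it can stabilize such a protein but arrests growth, while a dose that permits colonies may let degradation continue. It also perturbs the complex you are using as bait. Block the proteasome in the agar, so that the prey can accumulate even after phosphorylation.

1. Autoclave three synthetic dextrose agars: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Selecting for both reporters together could conceal weak binding.
2. Make 15 mM MG-132 in DMSO, which is 7.1 mg/mL.
3. Once the agar reaches about 55°C, stir in 5 mL of stock and 0.3 mL of 10% SDS per liter. The final concentrations are **75 µM MG-132, 0.5% DMSO and 0.003% SDS**. Do not skip the SDS, because your usual reporter strain takes up little drug without it.
4. Pour a matching set with just DMSO and SDS.
5. Adjust the test pair and both bait-plus-control-prey cultures to OD600 1. Spot tenfold serial dilutions on every plate.
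6. Read the plates after three days at 30°C.

You have evidence of association if your pair outgrows the negative control on the same selective plate and grows similarly on −Leu/−Trp. If that happens only with MG-132, it fits the idea that degradation hid the interaction. Should the controls struggle, look at the drug-free set, and reduce the dose if they are healthy there.

The recipe has only narrow, qualitative support, so check by immunoblot that treatment increases your prey before believing another negative. It should not rescue a protein that is degraded in the vacuole, poorly expressed or fused in the wrong orientation. Follow a positive with an in vitro binding or kinase assay, since many other proteins will have been stabilized too.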